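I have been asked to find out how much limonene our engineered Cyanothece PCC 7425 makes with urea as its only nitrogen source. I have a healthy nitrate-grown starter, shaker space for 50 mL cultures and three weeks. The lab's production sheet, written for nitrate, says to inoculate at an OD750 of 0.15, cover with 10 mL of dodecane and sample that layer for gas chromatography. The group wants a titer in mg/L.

The line I need to change is the one that puts dodecane on at inoculation. This strain barely notices the solvent on nitrate, but a dilute urea culture is inhibited by it. So few cells probably make little limonene in the first days, while an early setback lowers production afterward. I will give them 72 hours first.

1. I will make nitrogen-free BG-11 with 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride.
2. I will wash the starter twice in nitrate-free medium and inoculate at an OD750 of 0.15 with 1 mM urea and no solvent. The flasks will grow at 30°C under about 19 µmol photons/m²/s.
3. At 72 hours I will add the 10 mL of dodecane (20% v/v) and leave it on.
4. I will feed 1 mM urea about every four days. Single doses above 2 mM shorten healthy growth, and I should watch for yellowing after 7–10 days.
5. I will calculate titer as (overlay concentration × remaining overlay volume + limonene removed in earlier samples) ÷ culture volume.

The support for 72 hours is thin, and I cannot say whether higher density or acclimation to urea explains the benefit. Since this medium is new to us, I will run immediate, delayed and no overlay in triplicate, with a matching nitrate set given 2 mM nitrate per 1 mM urea. Dividing each overlaid culture's growth by that of its solvent-free control will separate harm from dodecane from poor growth on urea itself. If inhibition persists, I will try later addition or a denser inoculum.

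I will choose the timing by total limonene per liter of culture, because a stunted flask can look fine per cell. I should also warn the group to expect at most about half the nitrate yield, even with the wait.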